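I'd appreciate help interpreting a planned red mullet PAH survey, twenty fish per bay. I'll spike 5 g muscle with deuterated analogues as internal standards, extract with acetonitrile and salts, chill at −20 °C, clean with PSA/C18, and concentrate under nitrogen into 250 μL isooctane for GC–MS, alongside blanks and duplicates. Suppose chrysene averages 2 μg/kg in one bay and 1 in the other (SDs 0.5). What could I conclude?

Your extraction descends from a method for pesticides in watery, low-fat produce, so it relies on water to open up the matrix and on little fat competing for the analyte. Mullet muscle has the water, but also several percent lipid, and some chrysene could leave with the frozen fat or stay on the C18. However, your deuterated analogue goes in before extraction and suffers essentially the same losses. To create a twofold difference, native chrysene would have to be recovered half as well as its analogue in one bay only. That is unlikely in homogenized muscle of one species, which lacks the soot-like particles that trap PAHs in sediment.

Sensitivity also looks adequate. Your levels correspond to roughly 20–40 ng/mL if the whole extract is concentrated, leaving room for moderate losses. Triphenylene can co-elute with chrysene, so report their sum unless your column separates them.

With clean blanks and acceptable internal standard recovery, you can conclude that muscle chrysene is about twice as high in the first bay's fish. The difference is 1 μg/kg, with a 95% confidence interval of roughly 0.7–1.3. This describes the sampled fish and does not by itself identify a pollution source.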